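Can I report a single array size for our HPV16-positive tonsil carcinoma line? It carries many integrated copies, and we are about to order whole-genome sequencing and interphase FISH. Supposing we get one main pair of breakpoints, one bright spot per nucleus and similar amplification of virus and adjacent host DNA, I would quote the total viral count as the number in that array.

Best answer: Run fiber-FISH and a single-cutter Southern blot before quoting that number. All three of your signs can hold while a virus-only tandem array accompanies the mapped one. This is established in subclones of the cervical line W12, and you should not presume a tonsil line is exempt.

For the fibers, combine 200 ng of 8 kb viral probe with 620 ng of 25 kb flanking probe per 20 µL. Counterstain, and examine everything with viral signal, flanked or not. Interrupted viral tracks mean alternating virus and host DNA, whereas long solid tracks mean virus alone. This tells you which arrangements exist, but fiber percentages are not copy percentages.

The blot supplies the proportions. Use the passage you sequence, a whole-genome viral probe and a diluted viral standard. Include a separate non-cutter digest for episomes, and choose the single-cutter so that junction fragments run apart from genome-length DNA, which comes from head-to-tail repeats or episomes.

Report the array's approximate culture-average content as total copies × junction-band signal ÷ total viral signal in the single-cutter lane.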